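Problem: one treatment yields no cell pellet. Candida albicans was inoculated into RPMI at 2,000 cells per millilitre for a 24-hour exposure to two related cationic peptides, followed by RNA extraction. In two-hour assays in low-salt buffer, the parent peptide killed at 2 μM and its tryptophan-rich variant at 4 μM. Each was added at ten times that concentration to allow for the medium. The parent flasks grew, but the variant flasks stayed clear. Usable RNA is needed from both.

The likely cause is an overdose of the variant. Hydrophobic, tryptophan-rich peptides can keep much of their activity in salt. A dilute inoculum, longer exposure and an endpoint easier than killing can cancel the remaining penalty, so 4 μM may already stop growth. A salt-sensitive parent can need tens of times its buffer value, which is why one multiplier cannot serve both.

To fix this, test each peptide in twofold dilutions from about 0.4 to 100 μM, using your RPMI, inoculum and duration. Find the concentration that lowers XTT reduction by 90%, and dose at one quarter to one half of it.

If you cannot run a pilot, try the variant at 1 to 2 μM, below its buffer killing concentration. Try the parent at 16 to 30 μM if it loses killing activity in saline. These guesses rest on thin evidence and are not validated for RNA work. Run a dilution plate alongside, and extract only when treated cells have grown substantially, but less than controls, with mostly intact membranes.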